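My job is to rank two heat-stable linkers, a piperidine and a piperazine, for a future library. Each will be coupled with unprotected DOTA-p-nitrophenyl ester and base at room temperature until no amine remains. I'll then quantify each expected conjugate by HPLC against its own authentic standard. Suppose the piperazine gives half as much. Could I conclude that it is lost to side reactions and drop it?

Unequal detector response is the obvious objection, but separate standards deal with it.

I'm less comfortable scoring a reaction by one species when the reagent has several unprotected positions. Any correctly joined molecule that is modified elsewhere then scores as a failure, however easily it could be restored.

These conjugates can hold one to three surplus p-nitrophenyl groups on the chelator. With their origin unknown, I can't assume equal shares in both vials. My assay would understate the obtainable yield, and I might reject a good linker.

So I couldn't conclude that yet. I'd first inspect both mixtures for masses 121.02, 242.04 and 363.06 above the conjugate. Such adducts convert to product with heat, so if either vial has them, I'll stir both at 70 °C for 3 hours without removing the base. Once LC-MS confirms that they're gone, I'll quantify again and rank the linkers on those numbers.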